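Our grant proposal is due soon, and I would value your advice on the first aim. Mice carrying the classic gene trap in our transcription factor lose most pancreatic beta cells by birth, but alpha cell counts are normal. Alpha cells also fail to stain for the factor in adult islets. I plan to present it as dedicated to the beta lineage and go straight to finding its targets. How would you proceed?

Going straight to targets could mislabel a factor that both lineages need. Traps can let some normal transcript through, perhaps enough for alpha cells, however badly beta cells fare. Devote your first aim to deleting an essential early exon in the germline and proving by immunoblot that no protein remains. Count both populations in newborn null, trap and wild-type pups on one background. Check embryonic alpha cells and their progenitors by single-cell sequencing, because adult staining misses earlier expression. Call the requirement beta-specific only if alpha cells withstand complete loss.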